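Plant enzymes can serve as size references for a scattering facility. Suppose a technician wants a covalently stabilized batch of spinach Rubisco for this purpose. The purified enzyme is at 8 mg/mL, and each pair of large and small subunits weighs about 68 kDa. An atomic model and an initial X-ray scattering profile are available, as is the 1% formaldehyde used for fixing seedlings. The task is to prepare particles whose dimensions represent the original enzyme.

The choice of reagent matters most. Although tissues tolerate 1% formaldehyde, isolated proteins can aggregate and lose their organization in it within 10 minutes, yielding a reference that reads too large. The NHS ester BS³ normally preserves the scattering profile for up to an hour at 1-10 mM.

1. Transfer the enzyme into amine-free buffer near pH 7.4, and reserve an untreated portion. Dissolve BS³ immediately before use.
2. Calculate molar excess as reagent concentration (mM) × protein mass (kDa) ÷ protein concentration (mg/mL). Here, 1 mM gives 1 × 68 ÷ 8 = 8.5 reagent molecules per subunit pair. Begin there for 30 minutes, reducing the dose for dilute batches. Stop the reaction with 20-50 mM Tris, pH 8.
3. Where only formaldehyde will do, use 0.1% (33 mM) for 10-20 minutes and stop with 500 mM Tris, pH 8. Expect less linkage, but do not extend the incubation, since even this dose eventually alters structure.
4. Sample several times and examine subunit linkage on a denaturing gel beside the control, leaving formaldehyde samples unheated. Adopt the gentlest adequate treatment, and switch reagent before raising formaldehyde.
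5. Subtract matched backgrounds and superimpose the treated and untreated profiles. Reject a batch if its oscillations blur or its intensity rises at scattering vectors q below about 0.5 nm⁻¹. An upturn proportional to q⁻⁴ signals large, compact aggregates. The atomic model alone is an insufficient comparison because the starting material may contain oligomers.

For readily pelleted assemblies, such as filaments, obtain the background by spinning an untreated aliquot and treating its supernatant identically for matching times. Soluble Rubisco needs a matched buffer blank.

These conditions rest on a small range of proteins near 8-10 mg/mL, so the overlay is essential for each new material. Glutaraldehyde, methanol-free formaldehyde and subsequent gel filtration are not established remedies. Finally, preserved shape does not guarantee function. Activity may fall by a fifth to a half and needs its own assay.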